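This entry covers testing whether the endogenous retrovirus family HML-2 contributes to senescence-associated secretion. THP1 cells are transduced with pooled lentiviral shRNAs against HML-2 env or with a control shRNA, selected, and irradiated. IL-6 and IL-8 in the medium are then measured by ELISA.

Measure other retroviral families before crediting HML-2.

1. Choose about five expressed families, including distant ones. In THP1, at least one HML-2 hairpin pool lowers other families despite passing a sequence search.
2. Use RT-qPCR primers that cannot amplify HML-2, plus controls without reverse transcriptase to expose genomic DNA.
3. Compare knockdown with control in three biological replicates, irradiated and unirradiated, to cover both ELISA conditions.
4. If confidence intervals exclude meaningful drops, report specificity among those families. If any family falls, attribute secretion changes to a knockdown of several families.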